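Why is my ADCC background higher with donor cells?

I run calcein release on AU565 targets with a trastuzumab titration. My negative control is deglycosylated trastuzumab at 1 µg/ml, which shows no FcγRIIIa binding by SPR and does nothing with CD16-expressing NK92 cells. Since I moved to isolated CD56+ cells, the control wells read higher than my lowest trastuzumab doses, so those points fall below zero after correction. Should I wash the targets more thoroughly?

Your control is probably causing killing, which washing the targets will not fix. Donor CD56+ cells are much more responsive than NK92 cells. With them, deglycosylated trastuzumab can start working near 10 ng/ml, about where the parent plateaus. Subtracting its top-dose signal makes low doses negative and can remove up to about 40% of your high-dose response.

Use targets plus effectors without antibody as your baseline. Convert readings to percent lysis with 100 × (sample − spontaneous)/(maximum − spontaneous), and subtract that baseline from both antibodies' results.

Next time, run both through the same tenfold series, from 0.0001 to 1,000 ng/ml, for every donor. Expect the control to sit at baseline at low doses and rise roughly 200-fold later than the parent. If it is still climbing at the end, report its top-dose lysis and the shift at equal lysis.

The mechanism is unsettled. Many weak Fc contacts might act together, but about 0.5% glycosylated contaminant could look similar, so check purity. F(ab')2 fragments or CD16 blockade will test Fc dependence, and wells without effectors will reveal direct effects.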